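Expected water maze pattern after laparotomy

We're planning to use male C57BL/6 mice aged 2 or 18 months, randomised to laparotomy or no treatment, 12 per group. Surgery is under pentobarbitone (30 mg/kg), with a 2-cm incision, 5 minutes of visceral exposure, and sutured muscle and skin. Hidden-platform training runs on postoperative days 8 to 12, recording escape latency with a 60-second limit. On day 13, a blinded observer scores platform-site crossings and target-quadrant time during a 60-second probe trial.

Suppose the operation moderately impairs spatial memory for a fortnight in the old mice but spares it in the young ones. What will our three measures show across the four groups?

Mice learn the hidden platform's position from room cues, so better memory shortens escape latency and, once the platform is removed, increases site crossings and target-quadrant time. Latency and crossings also depend on swimming speed, which raises the question of whether a sore abdomen could mimic forgetting. That would matter in the first few days, but by day 8 mice should be swimming normally after a simple laparotomy, even at 18 months. Quadrant preference also depends little on speed.

Both young groups should therefore learn quickly, with overlapping latency curves, the most crossings and a clear target-quadrant preference. Old controls will probably learn somewhat more slowly and score a little lower in the probe. Old operated mice should start near old controls but improve less, with longer latencies most evident around days 10 to 12. On day 13, they should make the fewest crossings and spend the least time in the target quadrant, closer to the chance level of 15 seconds, though probably still above it.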